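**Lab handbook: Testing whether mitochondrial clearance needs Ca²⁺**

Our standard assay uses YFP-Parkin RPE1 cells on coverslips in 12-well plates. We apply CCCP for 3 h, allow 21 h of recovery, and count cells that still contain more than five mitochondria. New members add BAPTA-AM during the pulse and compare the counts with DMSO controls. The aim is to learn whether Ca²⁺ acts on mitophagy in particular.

Most people reach for 10 µM and confirm that the cells survive. That dose can shut down general autophagy, which also leaves mitochondria behind, so qualify your dose first.

1. Set up DMSO and 2.5, 5 and 10 µM BAPTA-AM, each with and without CCCP. A twofold change can alter the conclusion.
2. Match loading conditions to the coverslip assay, so that both assays reflect the same exposure.
3. Incubate sister wells with or without 200 nM bafilomycin A1 for about 2 h, then blot for LC3. A single lane cannot separate induction from blocked breakdown.
4. Subtract loading-normalized LC3-II without bafilomycin from the value with it. The remainder estimates autophagic flux.
5. Count coverslips only at doses with flux near DMSO. This step matters most, because a block confined to flux-suppressing doses cannot demonstrate specificity.
6. Verify the window in your own cells. Expect 5 µM to inhibit clearance partly with little change in flux, but support for that number is limited, and nonsignificance alone does not prove that flux is intact.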